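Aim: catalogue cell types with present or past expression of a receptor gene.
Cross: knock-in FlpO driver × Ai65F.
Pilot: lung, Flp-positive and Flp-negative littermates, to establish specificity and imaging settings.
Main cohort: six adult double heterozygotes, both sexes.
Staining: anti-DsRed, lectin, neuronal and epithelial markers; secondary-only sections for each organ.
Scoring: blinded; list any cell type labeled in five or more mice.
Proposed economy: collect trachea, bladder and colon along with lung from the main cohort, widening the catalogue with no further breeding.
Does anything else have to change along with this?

Taking three more organs from the same six mice costs little, but the evidence that red cells mean Flp activity comes from a pilot done only in lung. What makes that pilot informative is the comparison with Flp-negative animals in the same tissue. Does its conclusion carry over to trachea, bladder and colon?

Ai65F relies on a stop cassette to silence tdTomato downstream of a strong, broadly active promoter. A clean lung shows that silencing is adequate in lung cells at the chosen settings. Promoter activity and low-level readthrough can differ among cell types, and the new organs introduce populations the pilot never examined, including urothelium, detrusor muscle and enteric neurons. Anti-DsRed amplification could turn slight leak in any of them into convincing labeling. This is only a risk, but it matters for a catalogue in which every labeled population becomes a claim.

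Would the secondary-only sections catch it? They reveal autofluorescence and nonspecific secondary binding, so those are covered for each organ. Without the primary antibody, though, they would miss both faint reporter leak and anti-DsRed cross-reactivity.

Nor does the five-of-six rule help here. It filters out sporadic recombination, whereas leak characteristic of a cell type would recur in all six mice and pass blinded scoring. Labeling left over from development is no problem, since past expression is part of the aim, and using both sexes needs no alteration.

The missing comparison should require no extra breeding, because the pilot already includes Flp-negative littermates. They need to carry Ai65F for the purpose, as mice without the reporter cannot show leak.

Go ahead with the wider collection, and also take trachea, bladder and colon from those reporter-only littermates, staining, imaging and blindly scoring them alongside the cohort. If they are blank, apply the listing rule as planned. If a cell type labels without Flp, list it only where the double heterozygotes clearly exceed that background, and otherwise record it as unresolved.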